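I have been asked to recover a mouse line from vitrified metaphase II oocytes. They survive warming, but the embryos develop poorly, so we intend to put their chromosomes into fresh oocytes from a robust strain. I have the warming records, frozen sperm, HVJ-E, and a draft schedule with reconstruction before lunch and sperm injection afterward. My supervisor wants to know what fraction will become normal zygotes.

I should inject the fresh recipients while they are still intact, then exchange spindles at once. Even HVJ-E fusion and the aspiration before it can activate an oocyte, so the lunch break could send my rescued chromosomes into anaphase with no sperm present. With sperm already inside, fertilization may stay near the rate for injection alone.

I will have the warmed donors ready beforehand and handle only a handful per round. After injecting clear of the spindle, I will immediately give 5–10 minutes in about 2.5 µM cytochalasin B, keeping it low so that residue does not block the second polar body. Then I will enucleate, pick up the donor spindle, touch half the karyoplast to HVJ-E for 40–60 seconds, and press it against the recipient membrane under the zona for 3–5 minutes. Thorough washing follows fusion.

My score is the fraction of reconstructed oocytes with two pronuclei and a second polar body. This approach rests on one laboratory's evidence, others report mixed outcomes, and vitrified material may differ. Before spending our stock, I will try both orders on expendable, age-matched oocytes alongside injection-only controls.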